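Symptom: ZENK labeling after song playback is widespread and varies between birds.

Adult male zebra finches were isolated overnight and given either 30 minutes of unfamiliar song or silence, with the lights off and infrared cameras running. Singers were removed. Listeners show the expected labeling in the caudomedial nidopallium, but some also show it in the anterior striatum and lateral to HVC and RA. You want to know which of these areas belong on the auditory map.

The usual approach is to average all nonsinging listeners and subtract the silent controls, but this credits hearing with everything playback made the birds do. Finches often hop during song even in total darkness, and hopping induces ZENK in these additional areas.

The remedy is to let measured stillness govern inclusion and sample size. The first three steps matter most.

1. Score both groups for hops, steps and wing movements, blind to treatment. Cover the session and the hour before it.

2. Limit the main comparison to awake, nonsinging, nearly motionless birds. There is no validated threshold, so have someone who has not seen the sections derive one from resting controls. Exclude restless controls too, since their own noise activates auditory areas.

3. Estimate the qualifying fraction p and test about n/p birds to retain n. If half qualify, eight usable listeners require sixteen. Expect to lose about half or more, but check your own footage, because that figure rests on little evidence.

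4. Process the movers as their own group. If possible, add birds that hop without playback.

5. Quantify song nuclei, the HVC shelf, the RA cup and adjacent movement areas separately in serial sections.

6. Plot expression against movement and try log(expression) = a + b × log(1 + movements) + c × playback. The fit cannot separate the effects unless the groups overlap in movement.

7. Inspect cerebellar lobule VI and the anterior striatum. If a supposedly still bird shows induction there, watch its video again.

Accept an area as hearing-responsive when still listeners exceed still controls. Induction confined to movers is movement-associated, whether from motor commands or bodily feedback, although weak auditory responses remain possible. Avoid masking all movement areas, because parts of the posterior lateral nidopallium and adjacent ventral mesopallium also respond to hearing. Report exclusions, which may favor less responsive birds. If your question is the whole response to song, including behavior, keep the movers in.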